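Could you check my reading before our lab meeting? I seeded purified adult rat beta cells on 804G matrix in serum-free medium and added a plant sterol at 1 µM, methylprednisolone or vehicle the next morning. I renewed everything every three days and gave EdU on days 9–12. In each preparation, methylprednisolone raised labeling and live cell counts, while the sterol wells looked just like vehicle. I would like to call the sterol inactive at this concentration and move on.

Your reading is sound. A negative in these cultures becomes doubtful when the first dose comes late, because the cells can stop responding to glucocorticoids by day 6 while remaining alive. You dosed on day 1, and methylprednisolone worked on that schedule, so this concern does not apply.

Compare the sterol with vehicle within each preparation, and show the differences in labeling and cell number with confidence intervals. Report no detectable proliferative effect at 1 µM during treatment on days 1–12, then go on to your next compound.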